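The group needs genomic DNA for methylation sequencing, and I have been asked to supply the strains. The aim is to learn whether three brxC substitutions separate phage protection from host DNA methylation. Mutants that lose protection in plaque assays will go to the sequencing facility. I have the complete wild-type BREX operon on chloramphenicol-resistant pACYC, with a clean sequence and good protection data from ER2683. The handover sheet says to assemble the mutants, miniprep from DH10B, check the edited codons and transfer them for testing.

The methylation results will mean something only if each strain differs from wild type at the intended codon alone. The DH10B step puts that at risk. A cloning strain can yield nothing but damaged versions of an expressed defence operon, plausibly because the working system harms it. Lacking recA and methylation-dependent restriction is no guarantee of tolerance. Since we will choose strains for lost protection, we would be choosing any accidental knockouts too, and then attributing their methylation patterns to BrxC.

My main decision is therefore to make ER2683 the first host of every complete assembly. It already keeps this operon intact and active, which outweighs competence.

1. I will make each substitution in a plasmid holding only brxC and confirm its sequence.
2. I will amplify each mutant gene, plus the rest of the operon plasmid in two overlapping fragments, then gel-purify and join the three pieces. I will rebuild wild type alongside them.
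3. The reactions will go directly into ER2683, followed by recovery and selection on 25 µg/mL chloramphenicol.
4. Several colonies per construct will get whole-plasmid sequencing, because a codon check cannot reveal a broken methyltransferase gene. Verified stocks will stay in ER2683.
5. I will run plaque assays with wild type, empty vector and a brxC deletion in at least three biological replicates. Protection equals the titre on empty vector divided by the titre on the strain being tested.
6. Only then will I choose strains and extract genomic DNA from the verified stocks.

Should varied lesions appear in wild type and mutants alike, I will change hosts before screening more. Lesions in one mutant only would implicate its substitution, and a repeated identical error would send me back to the template or primers.

The evidence on host choice is slim and the mechanism is unproven, so the rebuilt wild type is my own check that this route works.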